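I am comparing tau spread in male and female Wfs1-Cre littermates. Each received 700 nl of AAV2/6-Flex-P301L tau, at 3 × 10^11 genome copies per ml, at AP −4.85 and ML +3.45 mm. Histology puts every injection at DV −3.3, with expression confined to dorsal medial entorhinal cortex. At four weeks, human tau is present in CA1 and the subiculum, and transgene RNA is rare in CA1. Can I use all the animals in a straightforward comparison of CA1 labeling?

Yes, include them all and compare CA1 density between the sexes. Combining animals becomes a problem with this driver when some injections lie more ventrally. Around DV −3.7, tau spreads to the dentate gyrus and CA1 labeling weakens, so a difference in placement can pass for a biological effect. Your histology places every injection at −3.3 with expression confined dorsally, so the ordinary reading of spread along the entorhinal projection to CA1 applies.

Code the slides to conceal sex, and use matching sagittal levels from about 0.9 to 3.2 mm lateral. Count somata whose human tau signal is at least twice that of negative neurons in the same image. Divide each animal's total by the CA1 area sampled, giving one value per mouse, and report dentate density alongside it as usual.

Compare the groups with Welch's t-test if the distributions are suitable, or use a model that accounts for litter. Give the difference with its confidence interval. The scarcity of transgene RNA in CA1 supports describing most of the signal as transferred tau.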